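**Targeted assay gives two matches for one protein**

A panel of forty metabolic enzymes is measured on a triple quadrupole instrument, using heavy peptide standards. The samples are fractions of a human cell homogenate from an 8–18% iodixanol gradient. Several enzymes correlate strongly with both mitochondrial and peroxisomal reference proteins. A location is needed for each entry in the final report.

Reporting these enzymes as dual-localised could mistake poor resolution for biology. If the reference proteins themselves band together, even precise quantification will struggle to distinguish their organelles.

**Remedy:** Overlay the reference profiles. If they are close, switch to finely stepped differential centrifugation. Its rate depends on diameter² × (particle density − medium density), so it can resolve this pair, probably because mitochondria are often bigger.

1. Lyse fresh cells gently in isotonic sucrose containing no detergent.
2. Remove surviving cells at 200 × g.
3. Pellet nine times at ascending force, up to approximately 120,000 × g, and retain the last supernatant.
4. Calculate each protein's share in all ten fractions.
5. Divide the mean Euclidean distance between reference sets by that within each set. Assign locations only where both ratios clearly exceed one.

**Limits:** Pelleting is weakest for lysosomes against mitochondria, and for endoplasmic reticulum against either peroxisomes or plasma membrane. Its advantage is documented in only one line, and iodixanol results vary among laboratories. Denser gradients resolve pre-pelleted mouse liver well, with peroxisomes at higher density. Test your references before rerunning the panel.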